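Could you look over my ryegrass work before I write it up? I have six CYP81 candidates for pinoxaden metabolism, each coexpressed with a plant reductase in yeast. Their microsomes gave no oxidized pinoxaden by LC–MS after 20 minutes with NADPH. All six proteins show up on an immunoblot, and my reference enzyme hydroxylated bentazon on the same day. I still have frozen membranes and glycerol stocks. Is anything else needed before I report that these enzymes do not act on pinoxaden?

Feed pinoxaden to living, induced cultures for 24 hours before you call any candidate inactive. Some CYP81s yield nothing detectable from this herbicide in microsomes, yet make small amounts of oxidized product in whole cells. The longer exposure might explain this, but that has not been tested. Your blot establishes that protein is present, and your reference establishes that bentazon oxidation is detectable. Neither shows that the assay can reveal pinoxaden oxidation.

1. Revive all six strains and an empty-vector strain with the same reductase. Grow them to high density and induce them.

2. Obtain an enzyme known to oxidize pinoxaden, if you can, and carry it through both formats. It validates only a format in which it gives product.

3. Give every culture the same pinoxaden dose, incubate for 24 hours, and spin out the cells.

4. Compare the supernatants by LC–MS. Inspect small peaks, and check their accurate mass and fragmentation. Credit a candidate only with oxidized product above the empty-vector level, since the parent can disappear without any help from your P450.

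5. Give the frozen membranes a longer attempt too. Each 100 µL reaction should contain 250 µg protein, 200 µM pinoxaden and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5. Allow up to 120 minutes at 28 °C, quench with 100 µL acetonitrile:hydrochloric acid (99:1), centrifuge, and inject 5 µL. Include empty-vector membranes and tubes lacking NADPH. This repeat does not replace the feeding experiment.

6. Report each format separately. Confirmed product in cultures establishes turnover even if the membranes stay blank, although it gives no specific activity. If both are blank and the pinoxaden control worked, report no detectable activity under those conditions. Without that control, state that the negatives remain unvalidated.

Should you extend the project to nicosulfuron, begin with microsomes, because intact cells can miss that reaction.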